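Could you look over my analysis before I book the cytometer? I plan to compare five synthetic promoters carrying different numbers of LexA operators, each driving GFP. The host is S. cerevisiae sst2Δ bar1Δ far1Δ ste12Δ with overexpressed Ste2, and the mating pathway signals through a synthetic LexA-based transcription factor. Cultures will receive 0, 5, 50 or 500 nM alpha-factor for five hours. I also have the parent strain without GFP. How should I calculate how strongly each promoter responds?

Each cytometer reading combines the light from a cell's accumulated GFP with that cell's own autofluorescence. Once the background is removed, a treated-to-untreated ratio reports promoter induction, provided that treatment does not also raise reporter levels generally.

In sensitized yeast that retain Ste12, it does just that. Five hours of alpha-factor can lift GFP per cell up to about fourfold even from a constitutive promoter. That increase requires Ste12, however, and it is absent in ste12Δ cells signaling through a LexA-based factor. Your host is of this kind, so the ordinary calculation applies.

1. Grow three independent cultures of each promoter strain and of the parent without GFP, keeping the medium and starting density the same.
2. Split each culture among your four doses, with equal solvent in every tube. Stagger the additions if necessary so that every sample gets five hours.
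3. Record fluorescence at fixed instrument settings, gate on single cells, and make sure the brightest sample is on scale.
4. Take each sample's median fluorescence and subtract the median of the parent given the same dose. Leaving the background in would shrink the apparent response of your dimmest promoters.
5. For each replicate, calculate fold induction = net treated fluorescence / net untreated fluorescence.
6. Plot the average and spread of the three ratios against dose. Show the net basal and induced signals too, because a basal value close to background makes a ratio unstable.

You have no need to rescale these readings by side scatter or by a constitutive reporter. Compare the five promoters on their plain background-subtracted fold inductions.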